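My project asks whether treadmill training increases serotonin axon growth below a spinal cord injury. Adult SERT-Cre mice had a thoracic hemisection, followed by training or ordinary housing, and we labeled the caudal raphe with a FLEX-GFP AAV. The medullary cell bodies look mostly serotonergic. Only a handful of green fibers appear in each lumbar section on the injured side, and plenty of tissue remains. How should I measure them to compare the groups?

Establish which of those fibers are serotonergic before adding up their length. FLEX can leak into Cre-negative neurons, and other medullary cells also project to the cord. With so few fibers, one branching stray could look like a training effect, however good the cell bodies appear.

1. Triple-stain each lumbar level you will analyze for GFP, serotonin and its transporter, SERT.
2. Working blind to group, take 63×/1.4 confocal stacks with the pinhole at one Airy unit. Score a fiber as confirmed only where serotonin or SERT follows it through the stack.
3. Compare confirmed length per tissue volume, using one value per mouse and accounting for the number of labeled serotonin neurons.
4. Report confirmed length divided by all GFP length for each level and animal. Keep GFP-only fibers in an unconfirmed category, because real serotonin axons can stain poorly. Judge staining against nearby GFP-negative serotonin fibers at the same depth.

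Leak estimates from ascending pathways may not transfer to injured cord, so also examine injured Cre-negative mice given the same virus.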